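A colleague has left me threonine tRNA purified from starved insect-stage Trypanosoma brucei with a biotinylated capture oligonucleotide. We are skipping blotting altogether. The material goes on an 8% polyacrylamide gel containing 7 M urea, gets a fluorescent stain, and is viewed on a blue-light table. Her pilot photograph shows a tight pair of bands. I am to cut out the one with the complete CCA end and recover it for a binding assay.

My instinct is to cut the top band as the longer molecule, but that would probably give me tailless RNA. On this gel, the trypanosome's CCA-less threonine tRNA runs above the intact form, and staining instead of blotting cannot change that. I will collect the bands separately and identify their ends. After deacylating a portion of each, I will ligate an adapter with a splint that needs the whole CCA tail, then rerun them beside unligated controls. The fraction that shifts goes into the assay, and I expect it to be the lower one.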